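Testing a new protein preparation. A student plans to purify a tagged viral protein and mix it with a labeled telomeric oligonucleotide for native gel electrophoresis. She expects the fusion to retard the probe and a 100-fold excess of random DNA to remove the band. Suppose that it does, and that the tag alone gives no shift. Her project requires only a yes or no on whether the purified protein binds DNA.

Loss of a band to random competitor can mislead when it is taken to mean that a protein has no sequence preference. Such a claim calls for comparing affinities for each strand, the duplex and scrambled controls. This student needs only evidence of DNA binding, which an ordinary gel shift supplies whatever the preference may be, and her control excludes the tag as the source. She should run free probe, probe with tag and probe with fusion side by side and, on seeing the expected shift, report that the protein binds DNA.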